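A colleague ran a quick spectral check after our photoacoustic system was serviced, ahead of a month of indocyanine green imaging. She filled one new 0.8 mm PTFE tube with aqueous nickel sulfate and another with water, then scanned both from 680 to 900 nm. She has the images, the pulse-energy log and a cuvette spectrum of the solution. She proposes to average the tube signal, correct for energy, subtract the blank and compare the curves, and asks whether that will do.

Yes, her analysis suits this sample. A comparison between tube and cuvette becomes misleading when the container changes the absorber. That happens with aqueous indocyanine green, which adsorbs to PTFE and seems to aggregate there, giving a ring-shaped image, more even bands and a peak roughly 20 nm to the red. Such a sample needs stable sulfate standards beside it to distinguish the container's contribution from the instrument's.

Her tube, however, holds nickel sulfate, which is itself one of those standards. It stays in solution, and new tubing carries no dye from earlier work. She can proceed as planned.

1. Open the cross-sections and make the usual check for bubbles, movement and clipped signals.
2. Draw a region over the whole nickel tube and an equal region over the water tube. Keep both fixed across wavelengths.
3. Take the mean in each region and divide by the pulse energy E at that wavelength, unless the software has already done so.
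4. Subtract the blank, giving S(λ) = [mean_nickel(λ) − mean_water(λ)] / E(λ).
5. Sample the cuvette spectrum at the scanned wavelengths, and divide each curve by its own maximum within that range.
6. Overlay the curves and compare peak position and overall shape, allowing for the wavelength step and the variation between frames.

If the curves agree, she can record that the system passed this check. If they differ, she should examine the ordinary measurement causes, including the energy monitor, wavelength tuning and light absorption along the path to the tube. There is no reason to change the tubing or allow for a wall-induced shift in this run.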